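Dear Tomas,

When several tests lean on one fallible step, they can all fail together and look like confirmation.

In Ion Torrent sequencing of a phage, clustered read edges and a drop in coverage may agree on where the genome stops, although it continues further. The reason is unknown, but both derive from one preparation, and neither can show DNA that it lacks.

Using two methods needn't help. Two PCR assays on pet faeces can return the same animal type of the parasite Giardia while a human-infective type goes unseen, probably because their amplification preferences overlap. In both cases, what was never recovered gets mistaken for what doesn't exist.

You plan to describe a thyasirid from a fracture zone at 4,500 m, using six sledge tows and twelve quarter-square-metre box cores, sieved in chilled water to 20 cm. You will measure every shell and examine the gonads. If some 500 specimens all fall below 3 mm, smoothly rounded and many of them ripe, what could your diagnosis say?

Your upper limit would also rest on what never turned up, in samples with overlapping gaps. Repeated cores are like the two signals from one preparation, while adding the sledge is like adding the second assay. Both gears could miss large clams, possibly because these live deeper or are rare or patchy. Finding none in three square metres still allows about one per square metre, even within the sieved layer. You might describe a half-grown shell as final.

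Those 500 would not establish full-grown size or form, since thyasirids can grow and change after maturity. Sieve your deeper layers separately, and seek regional trawls that brought up abundant sediment. Tie any large shells to yours by larval shell or DNA, and see whether proportions still shift with length. Without deep, large-volume samples, give observed maximum and ripe size separately, adding: "Larger individuals may have escaped collection, and full-grown size and shell form are unconfirmed."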